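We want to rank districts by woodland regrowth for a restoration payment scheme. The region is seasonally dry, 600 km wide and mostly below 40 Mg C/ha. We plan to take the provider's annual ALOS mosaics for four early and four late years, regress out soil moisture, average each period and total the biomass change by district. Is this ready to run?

Not quite, because you would be correcting a product that someone else has already assembled from observations made on different days. Each piece carries its own day's conditions, and any adjustment made during assembly can obscure the link to those conditions, leaving a later regression little to work with.

Your pieces are satellite paths. A district under a wetter late pass will typically seem to regrow, and could be paid for damp ground.

Stripes in these mosaics can be only weakly related to soil moisture, probably partly because the provider has adjusted them, so find them in the change data. At one hectare, compute annual percentage change in linear power for all 16 early–late pairs. Within windows of 240 by 90 km, split each map by days between acquisitions. Flag path combinations whose quartiles, or share of wooded pixels above the all-pair median, fall outside the window's 10th–90th percentiles. Move the window in thirds, and mask areas flagged more than half the time. Then weight each year by its surviving pairs, and rank districts from those composites.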